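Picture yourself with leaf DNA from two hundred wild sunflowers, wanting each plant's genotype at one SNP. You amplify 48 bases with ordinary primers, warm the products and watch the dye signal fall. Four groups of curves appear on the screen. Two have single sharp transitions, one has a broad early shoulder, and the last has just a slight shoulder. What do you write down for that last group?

Write nothing yet. Two heterozygote shapes are a warning. A mismatch under a primer, even at its 5' end, can make one chromosome start late, so the curve slides toward the homozygote of the allele that matches perfectly.

Repeat those plants. If the shape holds, use outside primers to sequence about 500 bases around the SNP in an odd heterozygote, a normal one and a homozygote. The evidence on 5' mismatches is slim, and they won't all matter, so look for yourself. If either primer site varies, replace the assay.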